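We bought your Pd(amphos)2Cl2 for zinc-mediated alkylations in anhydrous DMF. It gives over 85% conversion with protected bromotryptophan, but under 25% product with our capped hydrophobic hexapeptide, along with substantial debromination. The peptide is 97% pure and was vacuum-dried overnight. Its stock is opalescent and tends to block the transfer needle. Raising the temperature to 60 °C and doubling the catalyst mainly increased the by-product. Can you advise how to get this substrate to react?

The likeliest problem is peptide aggregation, given the opalescence and blocked needle. Your bromotryptophan result shows that the catalyst is active.

Return to your original temperature and loading, and use anhydrous, degassed 3:2 DMF/DMSO. DMSO dissolves the peptide, helping coupling outpace debromination, but works best as the minority solvent. The ideal ratio may vary with sequence, so trial both 3:2 and 3:1 on 1 to 2 mg.

Failing that, dissolve the peptide at half the concentration in dry NMP or DMF containing 0.4 M LiCl (vacuum-dried at 150 °C), sonicating until clear. If haze persists, add 20 to 30% DMPU.

If a clear solution still gives debromination, use 4 to 5 equivalents of preformed organozinc, filtered free of zinc metal. Also check for residual TFA, which survives vacuum drying and consumes the reagent. Spiking your working reaction with peptide is a quick test for such contaminants.

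Should the peptide remain insoluble, alkylate the protected bromotryptophan first and incorporate it during synthesis.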